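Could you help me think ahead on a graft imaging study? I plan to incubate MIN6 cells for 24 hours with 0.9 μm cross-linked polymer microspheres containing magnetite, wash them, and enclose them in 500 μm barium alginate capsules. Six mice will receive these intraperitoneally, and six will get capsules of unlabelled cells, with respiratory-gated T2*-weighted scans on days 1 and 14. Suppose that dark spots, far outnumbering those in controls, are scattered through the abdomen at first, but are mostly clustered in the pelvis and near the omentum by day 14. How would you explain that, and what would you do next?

Magnetite dephases nearby water protons, so the large excess of dark spots over controls points to labelled capsules, with the controls showing how much bowel gas and other background contribute. Could the label have leaked out and travelled on its own? Alginate pores are roughly nanometres to tens of nanometres across, far too small for a 0.9 μm particle, so even microspheres released by dead cells stay inside an intact capsule. Barium alginate capsules should also remain largely intact over two weeks.

The capsules themselves are free to move. Gravity, gut motion and peritoneal fluid flow carry them into recesses such as the pelvis, while the omentum tends to trap foreign material. Neighbouring signal voids will merge, so fewer separate spots need not mean fewer capsules.

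The best explanation is that the capsules have redistributed and collected at those sites. After the final scan, I would map their positions at necropsy, recover free capsules by lavage, and excise adherent clusters, then compare fibrotic overgrowth, viability and insulin secretion to learn whether clustering harms the graft.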